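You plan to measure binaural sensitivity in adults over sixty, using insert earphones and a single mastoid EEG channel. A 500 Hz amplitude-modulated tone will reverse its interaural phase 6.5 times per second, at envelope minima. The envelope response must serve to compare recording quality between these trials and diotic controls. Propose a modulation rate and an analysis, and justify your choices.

Model answer: The design evokes two responses at arithmetically related rates and distinguishes them by frequency alone. When only one property is measured, an unexpected source that matches it is mistaken for the expected one. On antibody blots, for example, a newly made protein called FRNK passes for a fragment of a larger kinase because it duplicates that kinase's tail.

Here the mimic is a harmonic of the nonsinusoidal reversal response. Every permissible modulation rate is a multiple of 6.5 Hz, so each coincides with a harmonic. At 39 Hz, the sixth is probably strong enough to inflate the envelope peak. The direction is an empirical matter: regular reversals tend to increase it, whereas isolated ones can suppress it. Controls could wrongly be judged poorer recordings.

I would use 78 Hz, because the harmonics have weakened near 80 Hz and the quality check is safer. I would interleave controls with equally large jumps, identical in both ears, and average complex spectra from epochs of whole reversal cycles. If reversal trials still showed peaks at 71.5 and 84.5 Hz comparable to any difference between conditions, I would rely on nonharmonic noise and rejection rates.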